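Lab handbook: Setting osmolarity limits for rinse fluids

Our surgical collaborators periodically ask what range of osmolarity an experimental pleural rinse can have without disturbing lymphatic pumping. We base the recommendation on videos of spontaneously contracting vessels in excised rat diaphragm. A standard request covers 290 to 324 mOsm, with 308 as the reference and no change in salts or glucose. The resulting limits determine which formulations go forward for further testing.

Most people would replace some glucose with sorbitol and vary the amount. However, that replacement alone slows these vessels by roughly a fifth to a half, depending on dose. The limits would partly describe sorbitol tolerance, even after baseline correction.

1. Compare frequency at each intended glucose level with that at about 5 mM, and use only non-suppressive levels. High glucose strongly inhibits some lymphatics, including mouse popliteal vessels, and would spoil the reference.

2. Prepare one base of 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose, pH 7.4. This keeps the baths comparable. Lower glucose requires its own validation.

3. Add 1, 16.5 or 33 mM mannitol for about 290, 308 or 324 mOsm, and confirm by osmometer. Do not remove NaCl to lower osmolarity, as that can nearly stop contractions.

4. Validate at constant osmolarity and 37°C. Film 5 minutes in glucose-only solution and 20 in the mannitol control, alongside tissue left in glucose-only solution. The period of agreement sets your time limit, because mannitol is not proven fully inert.

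5. Equilibrate test specimens in non-suppressive glucose-only solution. Expect only about 20 dependable minutes in mannitol, all of which could otherwise be gone before recording starts.

6. Record 5 minutes in the mannitol control, then apply a single test solution for up to 15 minutes. A second challenge would overrun the limit.

7. Compare every minute with baseline and time-matched mannitol controls. At 290 mOsm, report the peak near 5 minutes and the decline near 14 separately, since one intermediate reading could make the fluid look harmless. At 324 mOsm, allow about 10 minutes for slowing to level off, and measure it here because laboratories differ.

8. Base the recommendation on both early and late changes. State that it covers brief exposure of rat diaphragm, since other tissues and longer contact need fresh validation.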